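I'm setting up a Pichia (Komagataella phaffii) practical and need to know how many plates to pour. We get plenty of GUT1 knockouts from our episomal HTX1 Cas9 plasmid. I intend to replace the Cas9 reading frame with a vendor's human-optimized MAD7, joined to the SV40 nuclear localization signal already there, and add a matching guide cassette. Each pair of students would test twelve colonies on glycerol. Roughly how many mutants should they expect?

Replace SV40 with the localization signal from the host's Set7 protein, on the C-terminus of MAD7, before you order anything. As drawn, your plasmid should give few or no mutants, so many pairs could find none, however well the Cas9 version performs.

With Set7, expect roughly two to eleven mutants per twelve colonies. That spread comes from differences among human codon optimizations. To aim for the upper end, copy exactly a sequence that already edits well with Set7, and decline the vendor's optimization. Without such a sequence, compare several versions.

Rehearse before term, using Inscripta's E. coli scaffold and one proven GUT1 guide with a TTTN PAM. Transform 100 ng each of the Set7 and SV40 plasmids in parallel. Patch about 40 random colonies from each, counting those that grow poorly on 1% glycerol minimal plates but normally on YPD. If both counts are low, examine the coding sequence, scaffold and guide expression. If Set7 is well ahead, give it to the class and use its measured rate to plan your plates.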